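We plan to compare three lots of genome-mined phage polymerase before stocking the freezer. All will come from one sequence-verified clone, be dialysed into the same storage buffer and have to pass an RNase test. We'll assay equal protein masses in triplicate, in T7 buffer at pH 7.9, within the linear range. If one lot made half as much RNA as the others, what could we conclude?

Contaminating RNase is the first thought, but your release test takes care of that.

A shared, borrowed recipe can distort a comparison, much as glial cells make few dopamine neurons in a conversion medium also used for fibroblasts. Among different mined polymerases, one that peaks near pH 6.5 can be understated two- to sixfold in T7 buffer and wrongly lose its place. For the order to be distorted, though, the candidates must have different optima. Yours are the same protein in the same storage buffer, so any penalty at 7.9 falls on all three alike.

You could conclude that the weak lot has about half the activity per milligram. Run the assay as planned, subtract a no-enzyme blank, and confirm that the gap exceeds the scatter among triplicates. Then stock the two stronger lots.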